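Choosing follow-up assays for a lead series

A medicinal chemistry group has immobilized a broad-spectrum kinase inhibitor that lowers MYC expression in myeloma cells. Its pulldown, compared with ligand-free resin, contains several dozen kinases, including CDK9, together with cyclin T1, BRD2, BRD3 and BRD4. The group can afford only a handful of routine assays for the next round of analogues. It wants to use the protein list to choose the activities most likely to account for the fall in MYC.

Reserve a place for BET bromodomain binding alongside CDK9 activity. An assay panel depends on which proteins are counted as targets, and dismissing the BRD proteins as kinase partners could leave the chemists optimizing the wrong activity. Inhibiting either CDK9 or BET proteins can lower MYC.

Unrelated immobilized inhibitors, including VI16743, linkable SB203580 and LY294002, enrich BRD2, BRD3 and BRD4 together. Direct binding is supported by competition and mutagenesis for LY294002, while the other two rest on enrichment. Because BRD2 and BRD3 lack BRD4's CDK9-recruiting motif, their recovery favors bromodomain binding. Count all three as putative direct binders, even if the lead has no familiar acetyl-lysine mimic.

Before committing the budget, titrate free lead, a BET inhibitor and a selective CDK9 inhibitor into separate lysate aliquots. Displacement by the BET inhibitor, with retention as CDK9 leaves, supports direct binding.

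To rank affinities, repeat the pulldown on the vehicle control's flow-through. For each protein, calculate apparent Kd = free-lead EC50 × (second pulldown intensity / first pulldown intensity).

Had only BRD4 accompanied CDK9-cyclin T, with BRD2 and BRD3 detectable in lysate but unenriched, indirect capture would remain a good explanation.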